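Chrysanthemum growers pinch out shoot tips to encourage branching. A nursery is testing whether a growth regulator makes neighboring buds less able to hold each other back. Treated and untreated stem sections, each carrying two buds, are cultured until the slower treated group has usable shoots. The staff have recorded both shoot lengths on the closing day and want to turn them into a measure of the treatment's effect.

Each recorded length is the bud's initial size plus all its daily increments, and a sum keeps no record of when its parts were added.

Call the leading shoot's length A and the other's B. The relative growth index is R = A/(A + B), running from 0.5 for equality to 1 for total dominance. If the shoots grow at rates a and b, differentiation gives

dR/dt = (aB − bA)/(A + B)².

Three cases follow. When similar buds grow together, aB and bA nearly cancel, and R stays near 0.5. When the leader suppresses its neighbor, b is about zero and R climbs. When the leader then stops and the neighbor starts, a is zero and R falls, potentially through most of its range. The first and third histories can end at the same value, so closing lengths cannot show that the regulator weakened competition.

The nursery must therefore rerun the test, measuring both buds every day. Since two dormant buds also give about 0.5, calculate R only for sections with an active bud, and state their percentage separately. Choose the activity threshold from the break between slow and fast growth, taking the Arabidopsis value of about 2.5 mm/day only as a starting point.

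Most importantly, draw each section's daily course with top length on one axis and bottom length on the other. The three cases become a diagonal, a run along an axis, and a run that hooks back toward the diagonal. Compare their proportions between treatments. More diagonals support weaker competition, whereas hooks suggest inhibition followed by release.

For hooks, check on time plots that B accelerated only as A slowed, and that R peaked and declined. R before arrest is an informative but unvalidated supplement. Give the longest shoot's lag and peak growth rate separately, and treat single-bud sections to test whether delay or arrest needs a competitor. How often chrysanthemum buds take turns is unknown. If these never do, closing-day R will serve.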